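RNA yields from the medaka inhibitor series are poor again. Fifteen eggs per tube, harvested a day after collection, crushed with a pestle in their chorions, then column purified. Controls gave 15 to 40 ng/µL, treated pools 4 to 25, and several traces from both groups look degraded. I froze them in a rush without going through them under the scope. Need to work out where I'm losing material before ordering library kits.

My best bet is that I lost the material before extraction, by freezing dead or dying eggs with the good ones. That would explain degradation in both groups and lower yields after treatment. Next time I'll check every egg under the scope, keep only live, stage-matched embryos and record the losses. If the series includes SB-505124, I'll also check when I added it and wait for the blastula stage, since medaka dosed earlier can disintegrate.

The second suspect is lysis, since tough chorions escape the pestle and eggs thawing outside buffer degrade quickly. I'll crush them immediately in lysis buffer with reducing agent, check that all have burst and spin out the debris. Treated embryos may also be delayed and have fewer cells, but that wouldn't explain degradation.

To separate these, I'll extract duplicate pools of fifteen from one untreated collection: unsorted with the usual pestle, sorted with the pestle, and sorted with bead beating. If sorting rescues the traces, it was dead eggs, and if beads raise the yield, it was disruption. If everything stays poor, I'll homogenize in TRIzol, put the aqueous phase over a low-input column and elute in 15 µL.

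Even 4 ng/µL can be enough for many kits, so integrity matters more. I'll hold the order until a fresh control and treated pair give a RIN around 8 or above, then choose a kit to suit the lowest total yield by Qubit.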